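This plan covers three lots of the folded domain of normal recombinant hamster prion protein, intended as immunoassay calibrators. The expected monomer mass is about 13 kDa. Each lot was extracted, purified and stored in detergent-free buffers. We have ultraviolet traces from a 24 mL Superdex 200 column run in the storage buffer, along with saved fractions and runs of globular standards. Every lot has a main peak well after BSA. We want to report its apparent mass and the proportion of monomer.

Sizes will be assigned by ordinary column calibration.

That choice would be unsafe for detergent-treated prions entering a detergent-free column. They can emerge near BSA despite being far larger, probably because they adsorb until micelles from the sample dislodge them. The same micelles can dominate light scattering, so a column-independent measurement such as sedimentation is needed. Protease-resistant particles from late-disease brain are mainly multimers of hundreds of kilodaltons to megadaltons, while small oligomers may prevail early in infection or after in vitro amplification. Laboratories have mixed results, and anyone adapting this plan to such material should test each preparation.

Our lots are soluble protein that has never met detergent. Release by micelles cannot explain their peaks, so the routine steps apply.

1. We will take the void volume, V0, from blue dextran and use the bed volume as Vt.
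2. For each standard with elution volume Ve, we will calculate Kav = (Ve − V0) / (Vt − V0).
3. We will fit Kav against log mass, using standards that bracket the sample, and interpolate each main peak. Because 13 kDa is near the lower end of this column's range, we will quote rounded values.
4. We will confirm the identity of the protein in the peak fractions by immunoblotting.
5. We will divide the monomer peak area by the total protein peak area to obtain the monomer proportion. We will also compare recovered with injected protein, since that proportion describes only what elutes.
6. For each lot, we will report elution volume, apparent mass, monomer proportion and recovery, together with the buffer and standards.

A main peak near the expected mass will be reported as consistent with monomer, with the usual allowance for molecular shape. No detergent blanks or sedimentation runs are required.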